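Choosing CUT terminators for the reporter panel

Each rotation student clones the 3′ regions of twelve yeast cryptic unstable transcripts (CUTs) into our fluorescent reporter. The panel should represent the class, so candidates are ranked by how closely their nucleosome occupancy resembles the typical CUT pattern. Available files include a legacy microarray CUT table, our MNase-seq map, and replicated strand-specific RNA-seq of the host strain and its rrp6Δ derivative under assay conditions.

1. Establish eligibility before ranking. Any stable transcripts in the table can add a 3′ dip to its mean, and ranking against that mean could steer you towards cloning the wrong kind of terminator.

2. Put the RNA tracks on a common scale of ten million mapped reads, average replicates, and take (deletion + 1)/(parent + 1) at each position. A locus qualifies if the ratio holds near two or higher, since accumulation without Rrp6 defines a CUT.

3. Set the others aside. Record well-expressed ones as doubtful and faint ones as unresolved, because scarce reads cannot exclude membership.

4. Overlay occupancy for qualifying loci, set-aside loci and the complete table in unscaled 500 bp windows around each end. Add coding and stable noncoding references. This reveals which group supplies each feature. Do it even if pressed for time, as prior evidence is slim.

5. Rank only qualifying loci, against their own mean, and check that neighbouring thresholds give a similar shortlist.

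6. Consult independently mapped 3′ ends before ordering primers, because called ends often miss by more than 50 bp.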